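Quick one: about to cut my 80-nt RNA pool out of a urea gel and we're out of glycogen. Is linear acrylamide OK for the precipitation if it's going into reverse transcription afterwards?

Yes, linear acrylamide works well for an 80-nt RNA and won't interfere with reverse transcription or the PCR afterwards.

1. Crush the slice and elute in about 400 µL of 0.3 M sodium acetate, pH 5.2, with 1 mM EDTA, rotating overnight at 4°C.
2. Remove the gel pieces with a spin filter.
3. Mix in 10 to 20 µg of RNase-free linear acrylamide, then add 2.5 to 3 volumes of ethanol.
4. Chill for an hour at −20°C and spin at top speed for 30 minutes at 4°C.
5. Wash with cold 75% ethanol, air-dry briefly and resuspend in RNase-free water.

Spin with the hinge facing outward so you know where to look, as the pellet can be faint and slips off easily.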